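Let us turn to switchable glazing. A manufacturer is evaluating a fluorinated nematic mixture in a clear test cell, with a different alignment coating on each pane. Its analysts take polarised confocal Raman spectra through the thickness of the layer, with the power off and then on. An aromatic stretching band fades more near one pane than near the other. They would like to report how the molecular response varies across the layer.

It is tempting to credit the coatings. Remember, though, that the laser reaches its focus through the very material being switched. As the molecules turn, the refractive index changes, and the focal volume shifts and distorts. The signal gained or lost varies with depth, so a raw off/on ratio retains it. It can account for most of an apparent difference between the panes.

The remedy is to find a band of the mixture that ignores orientation. In 5CB we would use 625 cm⁻¹, but a new material needs its own. Rotate the laser polarisation on a uniformly aligned, untwisted cell, and look for a band that stays steady while the aromatic stretch oscillates.

Call the steady intensity N and the oscillating one S. At every depth, calculate R = (S_off/N_off)/(S_on/N_on), carrying through the noise in both. Only differences in R support different reorientation. Experience with this correction is narrow, so inspect N_off/N_on to see how large your own optical effect is. If no band passes the test, say that the raw ratios cannot settle the question.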